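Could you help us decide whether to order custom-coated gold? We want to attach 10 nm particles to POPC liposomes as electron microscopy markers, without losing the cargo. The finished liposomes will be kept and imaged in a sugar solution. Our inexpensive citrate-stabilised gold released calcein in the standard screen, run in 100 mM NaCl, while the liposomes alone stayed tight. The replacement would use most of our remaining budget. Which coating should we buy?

You may not need one. Your screen used saline, whereas your product will sit in sugar. Citrate gold of this size can empty phosphocholine liposomes in 100 mM NaCl, yet attach with negligible leakage when salt is low. Your control contained salt without gold, so it could not show whether release takes both. Settle that before ordering.

Start with one batch loaded with 50 mM calcein in 3 mM citrate, and clear the free dye by size exclusion into buffered sucrose. Measure the osmolarity of the loading solution, then prepare a sucrose medium and an NaCl medium to match, with the same buffer and pH.

Next comes the deciding test. Record time courses in both media, with and without gold, at the particle-to-lipid ratio you need for labelling. Add a pair in buffer with neither osmolyte to learn whether sucrose is protective. The gold-free member of that pair accounts for osmotic leakage.

Finish each run with Triton and convert the signal F to percentage release using 100 × (F − Fblank)/(FTriton − Fblank). Never share blanks between media, and check that gold does not appreciably dim free calcein.

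Then look at attachment and aggregation in both media by electron microscopy, light scattering and the plasmon peak. Even sealed liposomes may gather these particles into clusters or wrap them in tubes, which could spoil your images.

If leakage occurs only in NaCl and the labelling looks acceptable, keep your gold, avoid saline washes and confirm retention of your real cargo. If both media give leakage, removing salt will not rescue it, and trying other coatings makes sense. Test a small sample of each in the same way. The saline result also still applies if you later need physiological salt levels. There is too little evidence to name a safe salt threshold, so check every buffer the labelled liposomes will meet.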